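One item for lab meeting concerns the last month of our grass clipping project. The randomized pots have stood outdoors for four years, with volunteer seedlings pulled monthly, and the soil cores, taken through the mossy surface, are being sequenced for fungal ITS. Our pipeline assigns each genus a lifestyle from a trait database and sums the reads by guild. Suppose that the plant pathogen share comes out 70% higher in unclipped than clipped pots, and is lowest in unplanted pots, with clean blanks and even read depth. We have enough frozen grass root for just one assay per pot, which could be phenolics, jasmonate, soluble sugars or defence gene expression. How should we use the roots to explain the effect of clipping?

All four assays assume that clipping changed how grass roots deal with pathogens, so it is worth tracing what the 70% measures. It is the reads from genera labelled pathogenic, divided by the reads from all fungi in a core. It can rise because root pathogens multiplied, because harmless members of those genera multiplied, or because other fungi declined.

Contamination and sequencing effort are poor explanations given the clean blanks and even depth, and randomization makes pot position unlikely. Monthly weeding largely removes other seed plants as hosts. The genus labels are less secure, since many nominal pathogens also live on dead leaves, which unclipped pots probably accumulate.

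But weeding leaves the moss, and your cores pass straight through it. Clipping lets light reach the surface, and unplanted pots get the most light of all. Over four years, that could have produced the most moss and algae in unplanted pots, less in clipped pots and the least under intact grass. That layer carries its own fungi, whose reads would dilute the pathogen share in exactly the order you describe. For example, ten pathogen units among 100 total and the same ten among 170 give a 70% difference with no change in pathogens. The low unplanted value therefore cannot confirm a root effect. I do not know that your moss follows this gradient, but it is a serious rival, and clipping would probably shift sugars or jasmonate anyway, handing you a convincing but possibly unrelated correlation.

The existing data can test this cheaply. Score moss cover while the pots are still standing, see which taxa account for the difference, and recalculate the pathogens against ordinary soil fungi, leaving out moss associates and lichen formers. If the gap collapses, the surface community is the likelier explanation and root chemistry has little to explain.

Keep the roots frozen until that is done. If the gap survives, spend them on quantitative PCR of the leading pathogens per gram of root, in place of any of the four proposed assays.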